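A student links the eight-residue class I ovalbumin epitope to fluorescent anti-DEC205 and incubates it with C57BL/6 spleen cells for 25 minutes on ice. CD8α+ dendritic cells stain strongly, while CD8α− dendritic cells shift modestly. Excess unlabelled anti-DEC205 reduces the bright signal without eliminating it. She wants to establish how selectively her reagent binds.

**What would most people try first?**

They would add Fc block or remove aggregates. Both miss binding by the coupled epitope itself, which can occur on ice without DEC205.

**How can she test this?**

She should give cells 15 µM free peptide 15 minutes before subsaturating targeted or equally loaded isotype conjugate. Losing most isotype staining but only some targeted staining implicates the peptide. Other epitopes may behave differently.

**What should she then change?**

She should use a longer peptide or, preferably, genetically fused ovalbumin, and confirm that receptor blockade abolishes staining.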